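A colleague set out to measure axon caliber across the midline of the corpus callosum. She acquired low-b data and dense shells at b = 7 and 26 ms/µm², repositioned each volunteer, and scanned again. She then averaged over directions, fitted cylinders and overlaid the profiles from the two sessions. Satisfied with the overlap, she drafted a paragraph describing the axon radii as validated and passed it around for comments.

The overlap establishes only precision. She should also fit the spherical variance (SV), the normalized second-order harmonic norm. In her existing fit, replace √b times the spherical mean with b^(3/2)·SV/(2bD∥ − 3), taking parallel diffusivity D∥ from the low shells. Purely axonal signal obeying her model must give matching radii, so test paired differences in coherent segments with SNR near 100. If plausible diffusivities leave an offset, both become effective MR radii. Somas drop out of SV, but glial processes can enlarge either estimate, typically her original one more.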